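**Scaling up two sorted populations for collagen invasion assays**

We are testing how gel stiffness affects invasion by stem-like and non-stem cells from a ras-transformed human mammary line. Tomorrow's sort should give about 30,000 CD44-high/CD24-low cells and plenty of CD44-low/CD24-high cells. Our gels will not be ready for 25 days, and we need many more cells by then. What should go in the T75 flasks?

People usually choose serum-free mammosphere medium to protect stemness, but on adherent plastic it lets stem-like cells generate epithelial CD44-low/CD24-high cells within 14 days, while sorted non-stem cells perish.

Use 10% foetal calf serum in 1:1 DMEM:F12 for both, adding 10 µg/mL insulin, 10 ng/mL EGF and 0.5 µg/mL hydrocortisone. Grown attached this way, each can retain its identity for approximately a month. Reports from other labs conflict, so confirm survival, shape and CD44/CD24 against parental cells every week and before loading your gels.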